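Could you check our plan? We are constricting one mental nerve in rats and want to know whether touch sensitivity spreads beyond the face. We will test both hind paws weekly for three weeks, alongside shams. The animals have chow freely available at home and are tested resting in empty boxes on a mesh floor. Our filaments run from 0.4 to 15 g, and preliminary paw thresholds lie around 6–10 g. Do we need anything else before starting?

Go ahead with your existing filaments and the ordinary up-down paw procedure.

A heavier set becomes necessary when rats are kept eating from the tester's fingers to expose the chin. Thresholds under those conditions can average 16–32 g, so the series must reach 40 g. Although your injury is facial, you are testing the paws of resting animals without food, and their thresholds already fit your range. Hand feeding and fasting would add nothing.

1. Habituate the rats to the boxes over several days. Before each session, wait until exploration and grooming have stopped.
2. Collect three baselines per paw before surgery, and keep the tester unaware of group allocation afterwards.
3. Use 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g, starting at 2 g. Press perpendicular to the middle of the sole until the filament bends, and hold for several seconds.
4. Count a brisk withdrawal or flinch as positive. Repeat trials interrupted by walking, and let the rat settle between applications.
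5. Move down one filament after a positive and up after a negative. Collect six responses, counting from the two that straddle the first change in response.
6. Calculate the threshold in grams as 10^(X + kδ). Here X is log10 of the final force in grams, k is Dixon's tabulated value for the response pattern, and δ is the mean log step, about 0.22 for this set.
7. Assign 15 g if nothing evokes withdrawal, or 0.4 g if everything does, and flag those readings.
8. Compare each paw's change from baseline with the corresponding change in shams, treating the rat as the experimental unit.

A fall beyond that in shams can be read in the usual way, as evidence that mechanical hypersensitivity has spread to the paw.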